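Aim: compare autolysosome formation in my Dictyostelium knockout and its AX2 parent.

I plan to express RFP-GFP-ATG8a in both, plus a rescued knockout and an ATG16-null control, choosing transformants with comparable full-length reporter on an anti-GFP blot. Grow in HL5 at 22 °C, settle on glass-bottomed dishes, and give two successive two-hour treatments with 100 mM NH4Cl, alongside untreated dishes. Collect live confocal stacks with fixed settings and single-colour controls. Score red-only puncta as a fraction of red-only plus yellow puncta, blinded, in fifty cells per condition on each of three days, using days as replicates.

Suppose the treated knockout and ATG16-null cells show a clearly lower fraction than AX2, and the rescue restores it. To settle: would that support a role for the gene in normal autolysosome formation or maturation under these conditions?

Ammonium chloride is the first thing to examine, because the tandem reporter relies on acid quenching GFP, and a weak base raises lysosomal pH. In mammalian cells, this dose would be expected to erase much of the red-only signal. Dictyostelium, however, has exceptionally acidic lysosomes and rapid degradation, so even the red signal is normally faint or short-lived. Partial neutralization slows digestion and can preserve RFP while leaving enough acidity to suppress GFP. The proposed result also provides its own check, since complete neutralization should leave AX2 with few red-only puncta and little separation from the ATG16-null cells.

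The strains might differ in reporter supply, with stronger expression producing more yellow aggregates. Comparable full-length reporter and restoration by the rescue make that an unlikely explanation. Fixed settings and single-colour controls address bleed-through, while stacks reduce the chance of missing puncta outside one plane. Fluorescence from ingested HL5 could add background, but it would not readily explain a difference that depends on ATG16.

A subtler concern is that the fraction can fall because yellow structures accumulate as well as because red ones disappear. Autophagy mutants can collect ATG8a in aggregates or stalled precursors, so a low value does not locate the defect at fusion. The ATG16-null control illustrates this, because its block lies earlier. Likewise, a knockout with weaker lysosomal acidification might be neutralized more easily than AX2 by the same dose. These possibilities limit any claim about mechanism, but both would still represent a failure to produce normal autolysosomes under the treatment, and the untreated dishes help reveal pre-existing accumulation.

The stated pattern would support a role for the gene in normal autolysosome formation or maturation under these conditions, and the experiment can go ahead as planned. Confidence is reasonably high, with a low risk that treatment or clonal variation alone explains the result. That role could be indirect or upstream of fusion, which the proposed wording allows.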